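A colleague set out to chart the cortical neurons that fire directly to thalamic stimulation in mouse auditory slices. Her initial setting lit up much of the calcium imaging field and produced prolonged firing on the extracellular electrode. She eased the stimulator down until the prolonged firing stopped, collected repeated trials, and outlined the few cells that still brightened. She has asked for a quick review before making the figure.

Sparse maps like this arise when the stimulus is too weak to fire most direct targets. The prolonged firing was an UP state, a recurrent burst that a few excitable deep neurons can probably ignite. Such bursts often appear before the current is high enough for short-latency spiking, so her adjustment probably removed both. The ordering is not firmly established, and she should compare the two thresholds across a range of intensities.

For the repeat, she should raise the current until four pulses at 40 Hz trigger UP states on consecutive trials in normal ACSF, monitored in layer 5. She should then leave the stimulator alone and perfuse phosphate-free, sulfate-free ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂. The bursts must stop while the early field potential holds steady. Persistent bursts call for less current and another test in both baths.

The figure should come from at least nine burst-free trials in high divalents, followed by washout to show recovery. Its legend should acknowledge that this solution raises spike threshold and can conceal some targets.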